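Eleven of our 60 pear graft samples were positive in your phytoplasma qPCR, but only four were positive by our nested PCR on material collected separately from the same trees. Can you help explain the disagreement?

The likeliest cause is the separate sampling. Pear phytoplasma is patchy and often scarce, so two shoots from one tree can disagree. Dates matter too, because pear decline phytoplasma usually falls to low levels in the canopy in late winter and spring.

The quickest check is to exchange DNA from the disputed trees, plus a few agreed positives and negatives, and run both assays on both sets.

1. If results follow the extract, sampling or extraction is responsible. Pool midribs or phloem from three or four shoots in late summer or early autumn, then split the ground tissue between labs.
2. If only qPCR detects it in the same extract, your nested PCR may be inhibited or less sensitive. Try DNA diluted tenfold, spike an aliquot with positive DNA, and check that your primers cover group 16SrX. Misses mainly above about Ct 33 suggest low titre, while missed strong positives suggest inhibition or primer mismatch.
3. If qPCR positives don't repeat, they may be at the detection limit, contaminated or nonspecific. Ask for the curves and blank results to be reviewed, and for fresh extracts to be run in triplicate.

Also check whether your four positives are among the eleven. If so, a sensitivity difference fits well. Sequence any that aren't, since nested PCR can amplify other bacteria. Treat unresolved trees as suspect, and retest before taking budwood.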